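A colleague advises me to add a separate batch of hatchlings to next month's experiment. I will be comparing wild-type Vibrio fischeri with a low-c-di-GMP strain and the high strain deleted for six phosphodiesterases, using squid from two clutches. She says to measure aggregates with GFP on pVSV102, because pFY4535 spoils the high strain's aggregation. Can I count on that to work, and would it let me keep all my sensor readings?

You can count on it for morphology. With constitutive GFP, the high strain forms aggregates in squid mucus, and they are larger than those of the low strain. With pFY4535 you will see small, diffuse groups and would wrongly score it as aggregating badly. You need not spend hatchlings confirming that.

The extra batch will not recover the high strain's c-di-GMP reading, however. That number would still come from abnormal groups, which may be unrepresentative of the aggregates in your GFP animals.

Divide each clutch among five treatments: all three strains with pVSV102 alone, plus wild type and the low strain with pFY4535. Keep the inoculum constant and image at 3 hours. Take sizes and counts from the GFP treatments, including animals with a count of zero.

The sensor distinguishes the low strain from wild type in the host, so report their background-corrected TurboRFP/AmCyan ratios where the aggregates match their GFP counterparts. For the high strain, leave the host value blank and establish its c-di-GMP rank by measuring all three strains in resuspended cultures.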